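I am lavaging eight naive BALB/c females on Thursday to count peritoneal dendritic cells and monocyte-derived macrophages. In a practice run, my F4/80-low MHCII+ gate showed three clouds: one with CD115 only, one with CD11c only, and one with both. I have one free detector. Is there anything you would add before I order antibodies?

Spend that detector on intracellular RELMα. Your cloud with both markers holds monocyte-derived macrophages together with apparent conventional dendritic cells, so assigning it by CD115 would exaggerate macrophage numbers at the dendritic cells' expense. CD64 and CD206 will not settle it.

After cold surface staining, fix, permeabilize and stain RELMα, gating against a matching fluorescence-minus-one control. In every mouse, add that cloud's RELMα+ cells to the CD115-only macrophages and its RELMα− cells to the CD11c-only dendritic cells. Support is limited to small steady-state experiments, and testing Flt3L dependence would check the dendritic assignment.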